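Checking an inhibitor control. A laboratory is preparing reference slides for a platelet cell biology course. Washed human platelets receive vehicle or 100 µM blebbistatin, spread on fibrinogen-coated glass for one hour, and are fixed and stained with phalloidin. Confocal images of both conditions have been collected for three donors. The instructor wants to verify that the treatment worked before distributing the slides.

Shape can conceal mild myosin inhibition, as occurs with a few micromolar blebbistatin, and detecting that requires super-resolution measurements of molecular packing. At 100 µM, however, inhibition is nearly complete, so ordinary confocal morphology is sufficient. Outline the cells, calculate circularity as 4π times area divided by perimeter squared, measure actin alignment and count actin nodules. Score the images blind and compare each donor's treated cells with the matching vehicle cells. Successful treatment gives irregular outlines, poorer alignment and more nodules. Spread area can remain normal even at this dose and should not decide the verdict.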